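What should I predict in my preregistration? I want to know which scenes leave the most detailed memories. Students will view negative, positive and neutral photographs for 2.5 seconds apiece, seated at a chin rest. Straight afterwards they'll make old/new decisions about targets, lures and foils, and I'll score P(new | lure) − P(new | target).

Ask first what else moves that number. Groups that differ in a side quantity can appear to differ in the thing measured. In calcium imaging, recording fewer neurons lowers estimates of how strongly activity propagates, creating false differences between animals.

Your side quantity is failure to retrieve the original, which adds lure rejections. Expect neutral scenes to lead modestly, tempting you to call them the most detailed.

Because "new" covers both forgetting and noticing a change, preregister three responses: "old", "similar" and "new". Put foils in every category and make P(similar | lure) − P(similar | foil) primary. With your timing and participants, predict negative first, positive second and neutral last on that index, though the evidence is limited. Keep your original index for comparison only, as it can point the opposite way.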